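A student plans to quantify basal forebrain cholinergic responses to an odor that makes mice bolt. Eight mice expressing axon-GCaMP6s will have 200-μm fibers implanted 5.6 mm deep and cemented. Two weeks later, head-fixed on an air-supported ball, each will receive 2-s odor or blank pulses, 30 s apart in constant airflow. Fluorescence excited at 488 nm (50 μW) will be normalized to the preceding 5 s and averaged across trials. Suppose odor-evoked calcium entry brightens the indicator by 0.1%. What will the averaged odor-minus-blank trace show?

If I imagine this producing a convincing but wrong trace, I need something that happens with odor, does not happen with blanks, and repeats on every trial. Bolting fits all three. Blank subtraction removes valve and airflow effects, and averaging removes random noise, but both preserve anything tied to the escape.

Running can shift the brain relative to the fiber, because cement fixes the fiber only to the skull. A deep implant in a head-fixed mouse limits this, but is unlikely to hold the signal steady to one part in a thousand. Running and arousal also change blood volume and oxygenation, and hemoglobin absorbs both the 488-nm excitation and the green emission. I would roughly expect these effects to reach several tenths of a percent to a few percent, against a calcium signal of 0.1%. The preceding five seconds cannot correct changes that begin with the odor, and there is no reference channel.

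I therefore expect the averaged trace to show mainly movement and hemodynamic artifact, plausibly a quick deflection followed by a slower dip, although its sign and shape cannot be predicted confidently. It will not give a readable 0.1% calcium rise. The student should add an interleaved reference near 405 to 415 nm, record ball motion, and run the same odor in mice expressing calcium-insensitive axonal GFP. Because hemoglobin absorbs differently at the reference wavelength, even the corrected trace supports so small a response only if the GFP mice show residuals well below 0.1%.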